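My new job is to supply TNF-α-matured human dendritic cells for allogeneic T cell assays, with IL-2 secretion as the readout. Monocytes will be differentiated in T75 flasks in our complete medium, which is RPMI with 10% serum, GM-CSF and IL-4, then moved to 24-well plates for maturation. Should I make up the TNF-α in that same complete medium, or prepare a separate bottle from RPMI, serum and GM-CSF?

One bottle would be convenient, but it means using a medium designed for one transition to support a different one. I can't assume that something which helps cells acquire an identity is neutral once they need to change again. It keeps signalling, and may pull against the new stimulus.

Going through the ingredients, I stop at IL-4, which is known to hinder maturation by TNF-α alone. With it, I would hand over cells with reduced CCR7, CD86 and HLA-DR that migrate and stimulate less well. The T cells might secrete half as much IL-2, or less, and we could waste weeks blaming the responders. Would the cells stop being dendritic cells without it? Over 48 hours, they retain both identity and viability.

I'll prepare the separate bottle, with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α in RPMI. That only helps if I also avoid bringing IL-4 across with the cells, given that 1 ng/mL suffices to lower CCR7. At the transfer I'll collect the whole population, including whatever is floating, spin it down and discard the old medium. I'll wash three times in large volumes of cytokine-free RPMI, and only then resuspend in the new medium for the two-day maturation.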